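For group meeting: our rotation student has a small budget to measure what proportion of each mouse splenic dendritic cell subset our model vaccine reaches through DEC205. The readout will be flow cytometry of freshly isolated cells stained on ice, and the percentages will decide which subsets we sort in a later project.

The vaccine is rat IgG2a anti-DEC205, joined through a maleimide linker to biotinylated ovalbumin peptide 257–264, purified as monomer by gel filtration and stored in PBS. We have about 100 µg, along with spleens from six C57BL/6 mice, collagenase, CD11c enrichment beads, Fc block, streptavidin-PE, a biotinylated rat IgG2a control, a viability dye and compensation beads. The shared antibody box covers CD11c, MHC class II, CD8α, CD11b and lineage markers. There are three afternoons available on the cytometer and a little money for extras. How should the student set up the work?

Streptavidin-PE will tell us where the conjugate sticks, but we need to know where it binds through DEC205. We expect a strong signal on many CD8α-positive cells. The sorting decision is more likely to turn on a dim signal in the CD11b-positive subset, where a little background could move the percentage a long way.

Aggregates seem an unlikely source after gel filtration, and Fc block and the isotype should deal with Fc receptor binding. Linker exchange should be slight in thiol-free PBS, while staining on ice limits internalization and peptide processing. DEC205 rises as dendritic cells mature, but an ordinary brief collagenase digestion leaves little time for that.

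The peptide is harder to dismiss. SIINFEKL is fairly hydrophobic, and several copies with their linkers could make even a monomeric antibody adhere to cells independently of its binding site. Our biotinylated isotype carries no peptide, so it could look clean while the vaccine stains subsets with no DEC205. We don't know that this preparation is sticky, but six mice would reproduce the artifact convincingly. A peptide-coupled isotype would require another conjugation with matched loading, whereas blocking the receptor tests the actual vaccine for less money.

So we'll spend the extras on unconjugated, nonbiotinylated anti-DEC205 of the same clone. On the first afternoon, the student will use one spleen to titrate the vaccine with and without a fiftyfold excess of this antibody, added beforehand and left in, choosing the lowest dose at which blockable staining plateaus. The other five spleens will be split across the remaining afternoons, each digested, enriched and stained as blocked and unblocked pairs with the existing panel and controls. We'll set each subset's gate against its own blocked sample and choose subsets for sorting only on the staining that competition removes.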